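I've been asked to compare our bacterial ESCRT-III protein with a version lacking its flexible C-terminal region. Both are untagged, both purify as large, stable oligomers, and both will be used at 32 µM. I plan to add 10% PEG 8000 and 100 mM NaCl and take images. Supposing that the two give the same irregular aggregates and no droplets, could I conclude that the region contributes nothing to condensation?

I would be asking what a flexible segment does while the protein is held in a structure that may restrain it. Segments folded or tied up by assembly probably can't take part in condensation, and the assemblies simply clump under crowding. Having such a segment could then look exactly like lacking it. My two samples might match only because both are oligomers, and I would dismiss a region that could matter greatly in the free subunit. The comparison means little until the full-length protein makes droplets.

That requires disassembly ahead of crowding. I'll titrate both constructs with urea, checking size by light scattering and the core by circular dichroism, and look for the lowest concentration that dissociates both without unfolding either. I expect about 3 M for the full-length protein, but can't assume it for the truncation. If that holds, each gets a 4 M premix, diluted to 3 M urea as the PEG and salt go in, and is imaged after fifteen minutes. Because urea itself weakens condensation, I'll also make the deletion in an assembly-defective background and compare that pair without urea. Only then will I assign the region a role or deny it one.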